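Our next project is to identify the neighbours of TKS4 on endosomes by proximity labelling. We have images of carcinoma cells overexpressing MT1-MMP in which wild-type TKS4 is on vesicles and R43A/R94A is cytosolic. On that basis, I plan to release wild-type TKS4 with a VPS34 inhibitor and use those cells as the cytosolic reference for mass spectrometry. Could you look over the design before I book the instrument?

First establish that the inhibitor releases TKS4. If most stays bound, subtracting your reference will erase real neighbours.

Your double mutant cannot predict the drug response. In the related TKS5, R42A destroys detectable lipid binding, yet MT1-MMP association and most endosomal signal survive. R93A leaves lipid binding largely intact while destroying association and recruitment. TKS4 R43A and R94A follow the same localisation pattern, so expect only modest release.

1. Build both single mutants. Check lipid binding and MT1-MMP co-immunoprecipitation with full-length TKS4 and its PX domain, since similar localisation does not prove identical biochemistry.
2. Segment the endosomes and measure intensity, keeping TKS4 and MT1-MMP expression comparable.
3. Film wild type for 15 minutes after adding 6 µM SAR405.
4. If R43A and the drug both leave substantial signal, choose another reference. R94A is a candidate, with wild type in MT1-MMP knockout cells expressing tailless protease as an independent check. Verify release in each.

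Describe hits lost in both references as dependent on MT1-MMP-mediated recruitment. They would establish neither lipid dependence nor direct binding to the protease.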